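When has a bond proved that it will hold? A laser can tack a fly embryo's surface tissue to its enclosing membrane. A tack placed slightly too deep looks sound until the tissue starts pulling, then releases, probably because it fused less firmly. The embryo develops, misleadingly suggesting that the movement never mattered. Any join can pass inspection if its working load has yet to arrive.

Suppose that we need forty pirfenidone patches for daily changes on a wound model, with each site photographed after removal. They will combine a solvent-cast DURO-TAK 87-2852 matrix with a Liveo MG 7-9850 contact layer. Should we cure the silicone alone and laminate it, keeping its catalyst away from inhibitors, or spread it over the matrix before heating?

Lamination resembles the misplaced tack, and the load arrives at the first patch change. The silicone can remain on the model, so the photograph would show adhesive where we expected an exposed surface. Choose direct coating, which probably succeeds because the liquid wets the acrylic before crosslinking. Unlike refocusing a laser, this correction brings a second task, since the silicone must now cure against a layer cast from solvent.

1. Dry a uniform matrix to less than 1% residual solvent, beginning with one hour at 80 °C.
2. Cool it and secure it flat, matrix upward.
3. Mix the silicone 1:1, degas, and coat within 30 minutes.
4. Apply 15–20 mg/cm², confirmed by weighing coated and uncoated discs. Treat 10 mg/cm² as borderline.
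5. Cure for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Press down and peel spare patches. If silicone smears or transfers, check drying, thickness and cure.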